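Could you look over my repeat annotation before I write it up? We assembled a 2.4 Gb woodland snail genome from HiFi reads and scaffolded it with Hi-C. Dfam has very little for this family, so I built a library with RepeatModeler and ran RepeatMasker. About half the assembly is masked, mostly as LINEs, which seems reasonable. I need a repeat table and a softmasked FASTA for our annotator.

Add a tandem search first. Long satellite arrays can escape both programs, sometimes leaving a large share of the genome uncounted. Hardmask the interspersed repeats in a copy, then run Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Convert the hits to zero-based BED and merge them with your RepeatMasker intervals. Divide that union's length by assembly length for your total, and softmask the original with the same union. Report LINEs as a range against a second pipeline, such as HiTE, since classes can differ even when totals agree.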